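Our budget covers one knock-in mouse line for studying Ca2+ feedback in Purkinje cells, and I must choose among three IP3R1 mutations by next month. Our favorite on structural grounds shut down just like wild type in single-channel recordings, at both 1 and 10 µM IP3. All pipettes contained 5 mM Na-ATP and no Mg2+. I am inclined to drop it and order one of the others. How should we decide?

Keep that candidate until you have retested it. Saturating free ATP can completely conceal weakened Ca2+ inhibition at either IP3 level. Compare all three mutants with wild type at 100 µM Mg-free ATP, near the receptor's EC50, using 1 µM IP3. Rebuffer and measure free Ca2+, and extend the series through 30, 100 and 300 µM, because the curve moves rightward. Run 5 mM ATP as a second condition. Favor a mutant that activates normally but stays active where wild type declines. This concealment is known for only one site, so let the new recordings decide your order.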